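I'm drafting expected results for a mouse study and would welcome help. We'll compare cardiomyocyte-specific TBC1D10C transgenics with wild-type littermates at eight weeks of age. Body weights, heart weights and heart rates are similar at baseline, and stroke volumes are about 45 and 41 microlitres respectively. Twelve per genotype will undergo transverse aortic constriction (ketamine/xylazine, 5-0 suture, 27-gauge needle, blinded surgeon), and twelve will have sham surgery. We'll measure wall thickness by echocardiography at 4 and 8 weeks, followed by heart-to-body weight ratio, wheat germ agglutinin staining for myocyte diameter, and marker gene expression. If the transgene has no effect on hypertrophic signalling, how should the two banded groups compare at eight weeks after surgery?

Equal hypertrophic signalling should give equal growth provided that the bands impose similar loads. A 27-gauge needle leaves a lumen about 0.4 mm across, or 0.13 mm², compared with an aorta roughly 1.2 mm across. Since body weights match, both genotypes should lose around 90% of their aortic cross-section.

The stroke volumes are the one asymmetry. At similar heart rates, the transgenics pump about 10% more blood, and the pressure drop across a fixed narrowing rises approximately with the square of flow. Their gradient could therefore be about 20% higher, adding roughly 10–12 mmHg to a typical 50–60 mmHg. That is only about 7% of a ventricular systolic pressure near 160 mmHg. It is also probably an upper estimate, because some flow escapes through the innominate artery upstream of the band, and stroke volume adjusts to the new afterload.

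If banding increases heart weight by roughly 50% and growth scales with the added pressure, the full difference would give a 60% increase in transgenics, making their hearts about 7% heavier than banded wild types. Variation among banded mice is commonly around 15–20%, so with twelve per group a difference would need to be roughly 15% to stand out, and somewhat more after surgical losses. The flow effect is probably less than half that size. Doppler gradients at about one week would show whether the loads were in fact comparable.

At eight weeks after surgery, the two banded groups should therefore look essentially alike. Both should exceed their shams in wall thickness, heart-to-body weight ratio and myocyte diameter, with similar induction of Nppa, Nppb and Myh7 and no clear genotype-by-surgery interaction. Any small lean should be towards more hypertrophy in the transgenics, so the baseline stroke volume difference would not mimic protection.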